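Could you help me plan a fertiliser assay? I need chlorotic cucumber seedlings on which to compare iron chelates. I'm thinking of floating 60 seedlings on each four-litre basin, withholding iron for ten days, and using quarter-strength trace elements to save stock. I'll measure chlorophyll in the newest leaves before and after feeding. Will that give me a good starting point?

Your starting chlorophyll readings will reflect the whole growing setup as well as the missing iron. Hydroponic Arabidopsis yellows less when crowded or when manganese and zinc are reduced together, which makes both worth attention in cucumber.

Restore those metals to full strength. Then compare basins of 60 and ten seedlings over ten iron-free days, beside iron-fed controls. Should neither yellow, look for carried-over iron and verify manganese, zinc and sulphate. Should both yellow clearly, keep 60. Otherwise, move to ten per basin if those seedlings have less chlorophyll.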